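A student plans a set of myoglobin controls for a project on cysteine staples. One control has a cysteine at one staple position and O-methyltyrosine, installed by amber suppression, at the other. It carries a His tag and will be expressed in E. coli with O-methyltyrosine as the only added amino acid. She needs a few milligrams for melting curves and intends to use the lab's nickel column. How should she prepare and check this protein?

**1. When would the purification route be a concern in a stapling project?**

It matters when a chain carries both a cysteine and a genetically encoded electrophile, such as chloroacetamido-phenylalanine. Chains in which those groups have not yet reacted can link to each other. Myoglobins of this kind can form dimers and oligomers when His-tagged and nickel-purified, which can make a good staple site look bad. The evidence is thin, and why that route gives more oligomers is unknown. For such constructs, one starts with tag-free ion exchange if it is easy, and otherwise tests the tagged preparation first.

**2. Does that concern apply to her control?**

It does not. O-methyltyrosine is installed by the same kind of machinery as the stapling residues, but its side chain is an unreactive ether. The cysteine has no electrophile to attack, either in its own chain or in a neighbor. For purification, this protein is an ordinary mutant. Its cysteine could still form a disulfide, as in any protein with an exposed thiol, and a routine gel will reveal that.

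**3. What should she do at the bench?**

She should lyse the cells in her usual binding buffer, clarify the lysate and load it onto nickel resin. After washing with a low concentration of imidazole, she should elute with a high concentration and pool the red fractions. She should then exchange the pool into the buffer used for all her melting curves and confirm incorporation by intact mass.

Next, she should run reducing and nonreducing SDS-PAGE beside the parent. An upper band that disappears on reduction is a disulfide and calls for adjusting the redox conditions. There is no staple to close, so an overnight alkaline incubation would serve no purpose. She should keep the tag and use the nickel column as planned.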